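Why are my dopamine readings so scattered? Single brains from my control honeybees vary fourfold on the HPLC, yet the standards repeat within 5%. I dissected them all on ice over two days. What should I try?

My best bet is uneven dopamine loss during preparation, since your standards only test the instrument. Plot the readings against dissection day and order, then try these:

1. Limit oxidation. Freeze each brain immediately, homogenise in cold 0.1 M perchloric acid, and keep extracts dark and chilled. Add DHBA beforehand to correct for recovery.
2. Standardise dissection. Remove glands and retinal pigment, treat optic lobes consistently, and normalise to pellet protein.
3. Match the bees for age, task and collection time, and snap freeze them at capture, because biology and handling both affect dopamine.

To separate these, process six aliquots of pooled homogenate across two days. Scatter above about 15% implicates extraction, storage or interfering peaks. Tight agreement points to dissection or the bees. If yours are caged, some may have become forager-like early, so check whether dopamine tracks shrunken hypopharyngeal glands. If variation persists, pool three brains per sample.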